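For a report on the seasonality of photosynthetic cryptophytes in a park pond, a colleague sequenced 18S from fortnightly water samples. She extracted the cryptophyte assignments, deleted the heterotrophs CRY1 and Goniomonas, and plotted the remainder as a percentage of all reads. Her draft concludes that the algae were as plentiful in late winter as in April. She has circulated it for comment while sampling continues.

The draft may be crediting algae with a winter population of heterotrophs. Deleting the familiar heterotrophic lineages leaves behind any aplastidic cells classified under photosynthetic genera, and these can apparently outnumber true phototrophs outside a bloom. That affiliation has not been confirmed cell by cell, but the conclusion needs direct counts from this pond.

She should look for archived samples or monitoring counts. Without them, the axis must read "cryptophyte 18S relative abundance, plastidic and aplastidic combined," and the winter claim should go.

On future visits, she should keep one aliquot in Lugol's solution for settling-chamber counts. Another should be fixed with Lugol, formaldehyde and thiosulfate, collected on a 0.8 µm filter within 24 hours, and frozen. She can then label cryptophytes by CARD-FISH, an amplified fluorescent probe stain, using CryptoB, and inspect each for chloroplast autofluorescence. Controls should establish probe specificity and survival of that fluorescence.

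The chloroplast-bearing cryptophytes' share of DAPI-stained eukaryotes, multiplied by total eukaryote concentration, gives the seasonal curve. Those counts belong in the main figure, with reads alongside.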